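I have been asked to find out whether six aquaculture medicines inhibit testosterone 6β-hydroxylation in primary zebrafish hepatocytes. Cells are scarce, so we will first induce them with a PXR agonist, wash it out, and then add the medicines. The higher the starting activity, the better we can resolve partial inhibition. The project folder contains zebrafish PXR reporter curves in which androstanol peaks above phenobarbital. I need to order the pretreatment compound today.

My inhibition window depends on the hepatocyte maximum, which those curves can misrank. I can trust them only for approximate concentrations. Millimolar phenobarbital should give around double androstanol's activity, even without a constitutive androstane receptor in fish. Perhaps hepatocytes consume the steroid, though that is unproven.

With so little evidence behind that expectation, I will order both and run a 48-hour pilot, spanning 20 μM for androstanol and reaching 3 mM for phenobarbital. Whichever leaves healthy cells with more activity after washout becomes the pretreatment.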